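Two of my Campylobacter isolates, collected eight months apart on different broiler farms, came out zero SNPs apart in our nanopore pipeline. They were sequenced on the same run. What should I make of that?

I'd rule out a sample mix-up before claiming a link. Campylobacter clones can persist and spread through shared crates, catching crews or vehicles, but zero SNPs over eight months on one run deserves checking.

Look first at depth, mixed alleles and neighbouring wells. A low-yield barcode can be dominated by misassigned reads, while duplicated DNA looks perfectly clean. Also check how much genome was compared, because a distant reference, heavy masking or missing calls treated as reference can erase differences. Comparing separate polished assemblies tests that quickly. If your pipeline uses Clair3's --haploid_precise, try BCFtools on the same alignments, since that mode can drop real SNPs it mislabels as heterozygous.

The deciding test is to reculture both original stocks, extract on different days and sequence separately, ideally by Illumina. If they remain within a few SNPs and the stock records are sound, investigate shared suppliers, checking PubMLST to see whether the clone is simply widespread.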